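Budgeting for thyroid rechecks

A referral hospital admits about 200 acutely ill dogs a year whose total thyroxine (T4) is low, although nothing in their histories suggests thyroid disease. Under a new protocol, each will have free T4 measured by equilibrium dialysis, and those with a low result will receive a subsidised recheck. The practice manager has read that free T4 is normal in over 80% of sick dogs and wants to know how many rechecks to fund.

Budget provisionally for anything from a handful to about 120. The tempting answer, 40 at most, relies on a figure that includes dogs with normal total T4. Their free T4 is almost always normal, and none of them enters this protocol.

Among sick euthyroid dogs with low total T4, the share with normal free T4 may lie anywhere from about two fifths to nearly all. The evidence is limited and conflicting, for reasons still unknown, so narrow the estimate locally.

1. Ask your laboratory for its proportion of normal results, p, in euthyroid dogs with low total T4 and illness as severe as yours.
2. Confirm that the kit, reference interval and sample handling match, since the proportion can shift greatly with measurement conditions.
3. Calculate rechecks as 200 × (1 − p).
4. If no records exist, pilot some admission samples before fixing the budget.

Schedule the visits after recovery, two to four weeks after discharge. Do not count these dogs as future thyroxine patients, because low free T4 during illness does not establish hypothyroidism.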